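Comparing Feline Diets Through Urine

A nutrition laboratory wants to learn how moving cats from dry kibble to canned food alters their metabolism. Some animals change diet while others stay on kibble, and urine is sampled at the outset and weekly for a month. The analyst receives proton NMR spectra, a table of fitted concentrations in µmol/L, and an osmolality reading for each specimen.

Establish that a metabolite is measurable in the weakest urine, and that it rises and falls with osmolality, before expressing it per osmole. Canned food supplies extra water and commonly dilutes the urine. Where osmolality halves, any signal that stays level, including fitted noise, appears to double with the diet.

Begin by examining peak identities and fits in the most dilute specimens. Tabulate results below the quantification limit by diet and week, since success on kibble guarantees nothing afterward. Widespread failures call for exclusion or a narrower comparison. Occasional low readings are retained with a flag, and nondetects are handled as censored observations.

Then graph raw concentration against osmolality on logarithmic axes. A compound that dilutes with the urine has a slope close to one. Nearly constant values with a slope close to zero belong in a separate, undivided analysis, with the reason recorded. Confirm the pattern within each diet and week, because a true dietary increase can conceal dilution. In the absence of a validated threshold, slope uncertainty and assay precision must guide the decision.

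For qualifying compounds, divide µmol/L by mOsm/kg, giving approximately µmol/mOsm, and model the logarithms.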